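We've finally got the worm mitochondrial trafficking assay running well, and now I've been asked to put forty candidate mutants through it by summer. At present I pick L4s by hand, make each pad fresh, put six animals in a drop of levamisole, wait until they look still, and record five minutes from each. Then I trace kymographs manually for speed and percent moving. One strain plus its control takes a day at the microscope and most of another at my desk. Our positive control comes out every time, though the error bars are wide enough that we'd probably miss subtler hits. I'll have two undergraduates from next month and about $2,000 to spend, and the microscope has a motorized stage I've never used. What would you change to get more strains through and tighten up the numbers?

I'd automate the tracing first, then batch the imaging. Try KymoButler on existing movies, checking it against your manual results, and script kymograph generation in Fiji. Use those data to see whether animals or days contribute more variance, which tells you which to add.

Have one student synchronize worms by timed egg lays and code the strains, while the other mounts as you image. Make pads each morning and store them humid. Replace "until they look still" with a fixed levamisole dose and window, say 10 to 30 minutes after mounting, since transport declines on the pad. The drug itself can also roughly double percent moving while lowering anterograde speed, at least in touch neurons. Keep temperature and axon segment constant too.

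Mark six animals with the stage and record them sequentially, since cycling between them sacrifices frame rate. Check that focus holds, and try three minutes each if truncated old movies are barely noisier. Four mutants plus a shared wild type, at twelve animals each, should then fit into a day.

Screen everything on two separate days, about twenty microscope days altogether, with your positive control weekly. Treat animals as replicates and day as a block, then retest the best eight or so with around thirty animals over three days. Check that confirmed hits hold without levamisole, using 0.1 µm polystyrene beads on 10% agarose for both mutant and wild type. Add moving events per minute, since percent moving also depends on counting stationary mitochondria.

Spend the money on a used dissecting scope for mounting, plus beads and data storage.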